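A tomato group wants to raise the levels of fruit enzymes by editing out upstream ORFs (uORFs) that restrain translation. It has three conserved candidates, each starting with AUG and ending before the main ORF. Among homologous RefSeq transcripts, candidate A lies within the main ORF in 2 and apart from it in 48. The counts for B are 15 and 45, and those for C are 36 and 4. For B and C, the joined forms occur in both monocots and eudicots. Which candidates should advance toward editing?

**1. What fraction of each candidate's transcripts is fused, and how does that compare with known regulators?**

Fused / (fused + separate) gives 0.04 for A, 0.25 for B and 0.90 for C, each from more than the required ten transcripts. Known plant regulators fall below 0.3, so A and B advance. C probably encodes the enzyme's N-terminus, which editing could damage.

**2. Why does B survive despite fusions in distant plants?**

Splice variants can make real regulators appear fused in about a quarter of transcripts across flowering plants. Rejecting B for its spread could waste a useful target. However, protein fragments can score similarly, and evidence near the cutoff is thin, so B remains unresolved.

**3. What should precede editing?**

Check peptide conservation and tomato isoforms, since B might serve both roles. Then compare reporters carrying the native leader or a frameshifted conserved region, with the frame restored before the stop. Normalize activity to a co-transfected control and then to normalized reporter mRNA. Higher mutant translation supports repression, while no change is inconclusive.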